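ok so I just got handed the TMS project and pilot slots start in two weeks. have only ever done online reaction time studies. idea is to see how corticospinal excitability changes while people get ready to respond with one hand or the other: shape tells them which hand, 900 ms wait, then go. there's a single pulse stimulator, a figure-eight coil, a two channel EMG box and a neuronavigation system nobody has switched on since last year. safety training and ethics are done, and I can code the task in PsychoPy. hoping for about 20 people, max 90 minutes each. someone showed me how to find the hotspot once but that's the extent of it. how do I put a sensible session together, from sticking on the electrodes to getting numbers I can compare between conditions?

Stimulate left M1 only, and compare right-hand motor evoked potentials (MEPs) when that hand is selected versus unselected. Use sideways index finger presses as responses.

Allow 35 minutes for screening and setup. Clean the skin and place electrodes over each first dorsal interosseous and its index knuckle, with a wrist ground. Sample at 2 kHz or more, and provide earplugs. Hold the coil handle backward, 45 degrees from the midline, and find the spot giving the largest consistent MEPs. Resting threshold is the lowest intensity giving 50 microvolts on five of ten pulses. Test at 115 to 120% of that. Use neuronavigation if it works within a day, otherwise a marked cap.

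Deliver at most one pulse per trial, at fixation (baseline) or 300 or 800 ms after the shape. Randomize 24 trials per timing per hand, plus 48 unstimulated trials and 16 with no go signal. At seven seconds each, that's about 30 minutes with breaks.

Measure peak-to-peak amplitude 15 to 50 ms after the pulse, rejecting errors and trials whose preceding 100 ms exceeds about 15 microvolts RMS. Tensing below that cutoff can still enlarge MEPs, so check that background EMG is similar across conditions in each person's accepted trials. Divide each person's condition medians by their baseline, then run a hand-by-time repeated-measures ANOVA on the log MEP ratios. Late suppression, even in the selected hand, is normal.

This week, check trigger timing with a photodiode and book two practice sessions with an experienced operator.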